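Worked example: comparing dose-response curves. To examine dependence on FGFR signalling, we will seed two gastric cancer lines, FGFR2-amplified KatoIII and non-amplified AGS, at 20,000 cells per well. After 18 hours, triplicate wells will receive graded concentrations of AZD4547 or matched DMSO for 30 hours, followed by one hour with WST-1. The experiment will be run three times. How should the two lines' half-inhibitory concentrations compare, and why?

The comparison rests on what each line needs for growth. KatoIII has heavily amplified, constitutively active FGFR2 and relies on it for ERK and AKT signalling. AZD4547 inhibits that kinase at low nanomolar concentrations. AGS lacks the amplification and has activating KRAS and PIK3CA mutations, which sustain these pathways independently of FGFR.

Tetrazolium assays are simplest with adherent cells that grow steadily, and KatoIII grows partly in suspension. Aspirating medium could therefore discard viable cells. However, WST-1 gives a soluble product and is added directly to the culture, so floating cells still count. Provided you also add the drug without changing the medium, this should not distort the comparison.

The assay also needs enough time for treated and control wells to diverge. Thirty hours is only roughly one KatoIII doubling, so pure growth arrest would leave about half the control signal or somewhat more. Reduced metabolism and cell death should deepen the response, but the curve may still plateau well above zero. Meanwhile, 20,000 AGS cells in a 96-well format may approach confluence, blunting their response. These effects could move the fitted values severalfold, whereas the expected separation is a hundredfold or more.

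KatoIII should therefore have a much lower half-inhibitory concentration, roughly a few to a few tens of nanomolar, reflecting its FGFR2 dependence. AGS should respond little until micromolar concentrations, where off-target effects become likely, and may never reach 50% inhibition. A range of about 0.1 nM to 10 µM should show this. Fit KatoIII's lower plateau freely and report it alongside the curve's midpoint, and give the AGS value as greater than the highest dose if its signal never falls by half.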